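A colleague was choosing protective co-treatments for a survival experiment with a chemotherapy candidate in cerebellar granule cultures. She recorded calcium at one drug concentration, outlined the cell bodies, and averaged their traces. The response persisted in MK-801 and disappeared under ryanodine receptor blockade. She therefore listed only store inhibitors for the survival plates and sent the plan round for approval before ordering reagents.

Keep MK-801 on the list. A cell body can show a wholly store-dependent rise while substantial calcium enters through NMDA receptors, probably along neurites. Both inhibitors were judged in the soma, so their agreement cannot exclude that entry. Before narrowing the treatments, repeat the imaging at several drug concentrations, analyzing somata, neurites, and total cellular area separately. Then measure ten-minute ⁴⁵Ca uptake with and without each blocker, subtracting the matching drug-free control. If MK-801 suppresses the evoked uptake, NMDA receptor blockade belongs in the survival experiment.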